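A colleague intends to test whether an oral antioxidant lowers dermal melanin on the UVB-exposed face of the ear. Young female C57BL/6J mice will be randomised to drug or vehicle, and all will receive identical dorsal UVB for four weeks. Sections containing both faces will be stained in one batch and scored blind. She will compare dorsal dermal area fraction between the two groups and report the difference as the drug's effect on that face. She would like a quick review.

The plan is sound. The thing to look for in a one-sided ear experiment is whether the shaded face serves as a reference. Repeated dorsal UVB in these mice takes shaded-face dermal melanin below unirradiated levels, so subtracting that value, or dividing by it, exaggerates the increase on the exposed side. Anyone measuring how much UVB adds needs separate unirradiated animals for that reason.

Her calculation uses only dorsal scores, taken from two groups of mice under identical irradiation. Nothing is normalised to the ventral face, so a fall there cannot distort the arithmetic. The vehicle group shows what the exposed dermis looks like after UVB without the drug, which is exactly the reference her question calls for. Her claim is also confined to the face she measures, and she needs no unirradiated group to make it.

She should take one dorsal dermal value per mouse, calculate the drug mean minus the vehicle mean, and give its confidence interval. I would approve the experiment as written.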